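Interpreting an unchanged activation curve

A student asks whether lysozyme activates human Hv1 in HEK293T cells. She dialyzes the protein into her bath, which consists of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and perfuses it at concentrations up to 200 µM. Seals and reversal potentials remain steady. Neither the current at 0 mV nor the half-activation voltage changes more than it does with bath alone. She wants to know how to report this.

A negative Hv1 result can mislead when the external solution contains EGTA or EDTA. In these cells, either chelator moves activation roughly 40 mV negative and can leave an activator no room to act. Here the bath holds only buffer, salt and glucose, and the protein was dialyzed into that same solution, so this masking cannot have occurred. The ordinary interpretation stands. Calculate each cell's change in half-activation voltage, give the mean with its confidence interval, and report no detectable activation by lysozyme up to 200 µM under these conditions.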